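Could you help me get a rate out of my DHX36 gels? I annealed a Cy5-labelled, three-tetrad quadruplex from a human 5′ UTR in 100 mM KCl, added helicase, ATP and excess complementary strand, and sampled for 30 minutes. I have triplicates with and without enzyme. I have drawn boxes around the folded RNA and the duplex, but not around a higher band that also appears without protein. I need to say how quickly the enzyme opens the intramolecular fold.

Draw a box around that higher band too. It appears without protein, so it is not an enzyme complex, and it may be intermolecular quadruplex. That form gives the same duplex and could account for your entire product curve.

First, anneal some RNA in lithium. An intermolecular quadruplex band should weaken.

Next, measure the intramolecular (M), duplex (D) and higher (H) bands in all lanes, including time zero. Divide each by the lane's total RNA signal to obtain m, d and h, and plot them with and without DHX36. See whether the rise in d is paid for by m or by h.

The quantity you want is U(t) = 1 − m(t)/m(0). If your triplicates show m dropping more with enzyme than without, fit m(t) = c + A·exp(−kt), and give k as an apparent rate together with m(0).

If m stays level, you have no intramolecular rate to fit. Report that unfolding was undetectable, and check that your preparation can open a weaker, two-tetrad quadruplex.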